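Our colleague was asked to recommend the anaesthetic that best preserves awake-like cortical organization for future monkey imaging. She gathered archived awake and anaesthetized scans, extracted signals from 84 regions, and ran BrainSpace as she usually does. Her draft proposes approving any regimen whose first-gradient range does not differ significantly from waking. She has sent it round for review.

These ranges arise from pruning correlations, converting the survivors to similarities, and embedding them. Keeping only 10% and using normalized angle can conceal contraction, so a disruptive regimen might win approval. She should fix cosine at 10% as primary, verify graph connectedness, and also compute normalized angle at 10%, 50% and 90%. Tuning alpha away from 0.5 would add little. Her recommendation should show standardized differences from waking, with intervals, for every version, since nonsignificance cannot establish preservation. No pipeline is proven best, so she should check whether her ranking survives all four.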